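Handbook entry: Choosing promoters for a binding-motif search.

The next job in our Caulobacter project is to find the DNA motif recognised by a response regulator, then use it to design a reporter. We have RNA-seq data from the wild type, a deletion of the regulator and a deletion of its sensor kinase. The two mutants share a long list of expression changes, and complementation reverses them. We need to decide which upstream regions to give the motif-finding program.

The usual input is the overlap between the single mutants, but leftover partners may cause those changes, filling the search with irrelevant promoters. Complementation cannot expose this, because it also restores the partnership.

1. Delete both genes, unmarked and in frame, so neither protein can act alone.
2. Profile this strain alongside the wild type and singles, since how often they disagree is unknown.
3. Search promoters of genes that change in the double and recover when both genes return, because these form the candidate regulon.
4. Set aside changes confined to the singles, as they may be side effects.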